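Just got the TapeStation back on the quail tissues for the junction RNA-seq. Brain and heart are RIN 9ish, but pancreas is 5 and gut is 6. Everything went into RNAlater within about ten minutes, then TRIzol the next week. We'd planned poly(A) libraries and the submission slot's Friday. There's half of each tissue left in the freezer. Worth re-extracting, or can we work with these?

Re-extract the pancreas and gut now, but expect only a partial rescue. Both are rich in RNases, and the damage may have happened before the RNAlater penetrated. Poly(A) selection at RIN 5 to 6 would lose 5' junctions and could mimic tissue differences in splicing.

1. Cut 20 to 30 mg from each without letting it thaw, keeping the rest in reserve. Homogenise immediately in at least 1 ml of TRIzol, using extra for pancreas, then do a column cleanup with DNase.

2. Rerun the TapeStation, checking DV200 as well. If both reach about RIN 7, preferably 8, go ahead with poly(A).

3. If they stay low but DV200 is above roughly 50%, switch all four tissues to rRNA depletion so they remain comparable. Use paired 100 to 150 base reads and sequence deeper, since more reads will be intronic.

4. Ask the facility today whether its depletion probes work on birds, as mammalian kits can leave considerable rRNA.

If depletion is unavailable, submit brain and heart on Friday and recollect the others if you can. Take the pancreas first, flush the gut with cold PBS, and snap-freeze small pieces or homogenise them straight into TRIzol.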